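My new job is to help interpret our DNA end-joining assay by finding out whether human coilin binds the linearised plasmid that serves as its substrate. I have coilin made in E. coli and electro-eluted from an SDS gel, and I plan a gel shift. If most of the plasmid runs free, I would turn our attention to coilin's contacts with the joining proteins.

That turn could be premature. Bacterial RNA stays with coilin through this purification and weakens its plasmid binding. I'll digest one portion with RNase before adding substrate and run it beside a mock-incubated portion. I also need plasmid with RNase alone, since RNase A can bind DNA, and digested coilin alone, since bacterial DNA persists. A poor shift counts only with soluble, RNA-free protein. Should digestion fail, anion exchange or on-column urea washes with refolding are worth trying, followed by the same checks. Until then, substrate binding stays on my list.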